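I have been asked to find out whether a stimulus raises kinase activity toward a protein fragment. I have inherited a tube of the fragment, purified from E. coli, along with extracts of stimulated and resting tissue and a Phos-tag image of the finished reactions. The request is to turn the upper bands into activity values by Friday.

Upper bands arise when Phos-tag slows molecules carrying phosphate, whenever it was attached. The bacteria could have supplied some, even though my fragment has no kinase domain, so endpoints alone cannot give me activity. I will first run the stock with and without phosphatase. If it has a slow band that the enzyme removes, I will dephosphorylate the batch, provided no priming phosphate is needed, and repurify it to remove the phosphatase. Either way, I will repeat the reactions with time-zero samples, calculate f = slow/(slow + fast), and report f(end) − f(zero).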